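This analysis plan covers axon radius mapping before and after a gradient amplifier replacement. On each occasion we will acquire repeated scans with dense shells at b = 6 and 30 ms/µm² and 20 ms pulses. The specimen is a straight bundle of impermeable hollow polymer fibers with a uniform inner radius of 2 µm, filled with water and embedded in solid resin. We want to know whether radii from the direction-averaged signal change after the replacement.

When all strongly weighted signal comes from one population of cylinders, its spherical mean and spherical variance encode the same radius. Comparing them matters in white matter, where glial processes may inflate both unequally while leaving each repeatable. This specimen holds mobile water only inside uniform fibers, so there is no second compartment to detect. We will use the ordinary spherical mean (SM) analysis.

We will estimate normalized SM with a Rician likelihood, average it over the bundle, and set y = √b·SM. The radius follows from r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where shell 1 is the lower and κ = 7γ²G²δ/(48D₀). Here γ is the gyromagnetic ratio, G the gradient amplitude, δ the pulse duration, and D₀ water's diffusivity at the recorded temperature. At room temperature r²/D₀ is about 2 ms, comfortably shorter than the pulses.

We will compare the before–after difference with the scatter among repeats and report bias against the known radius. A shift beyond that scatter will prompt a gradient calibration check.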